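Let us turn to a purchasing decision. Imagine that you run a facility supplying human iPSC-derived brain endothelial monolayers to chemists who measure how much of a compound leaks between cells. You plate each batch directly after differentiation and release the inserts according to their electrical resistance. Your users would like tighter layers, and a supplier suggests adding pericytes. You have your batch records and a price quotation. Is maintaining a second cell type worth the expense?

You might buy a vial and compare it against your current product. But look first at your plating medium. If you keep ROCK inhibitor only for cells coming out of the freezer, your fresh monolayers may be giving you about half the resistance they could. Pericytes can recover that half, and you would be paying them to undo a stress you could have prevented.

So put 10 micromolar Y-27632 into the cell suspension when you seed. Twenty-four hours later, refill both compartments with endothelial medium that lacks it. Plate a matching set your old way. Now move half of each set over pericytes, still in endothelial medium. Read them daily for a week, take away the blank, and multiply by the filter's area. Do this in duplicate for at least three independent batches.

If treated cells alone match the cocultures, one day of inhibitor buys you the tightness you wanted. Do run that check, because support for this comes from a narrow range of cells. And remember that it tells you nothing about transcytosis, or about primary or immortalized endothelium.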